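A cardiac physiologist would naturally assume that pacing two heart-cell lines at one rate makes their comparison fair. Yet pacing can hide a genetic difference in beat duration, probably because each stimulus arrives before their starting voltages diverge. A procedure applied equally can remove the very thing that distinguishes two groups.

Exercise.

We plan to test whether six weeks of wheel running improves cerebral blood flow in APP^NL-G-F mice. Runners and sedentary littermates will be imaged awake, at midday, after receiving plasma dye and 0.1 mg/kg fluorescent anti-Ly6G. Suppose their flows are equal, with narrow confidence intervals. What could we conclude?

Solution. Both groups meet a measuring aid that acts on living cells, and such aids can level a real difference. The antibody corresponds to pacing, and neutrophil stalls to the differing voltages. If running clears stalls, the antibody might do the same for sedentary mice, and a useful intervention would be dismissed.

We could conclude only that flow is similar after labelling. Even this non-depleting dose can raise flow in amyloid mice, though not wild-types, probably by weakening neutrophil adhesion. Not every laboratory finds this, so test it. In fresh runners and sedentary mice, record flow before injection and judge exercise on those values. Then follow the same regions after antibody or isotype control, asking whether the antibody raises flow more in the sedentary group.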